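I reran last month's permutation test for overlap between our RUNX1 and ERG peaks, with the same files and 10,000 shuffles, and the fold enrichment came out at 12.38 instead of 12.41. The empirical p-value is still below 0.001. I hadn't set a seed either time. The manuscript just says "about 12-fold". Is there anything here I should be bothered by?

No, that's ordinary variation from random shuffling. Your observed overlap is fixed, but the expected overlap is estimated from a different set of shuffles each time, so the ratio moves slightly. A shift from 12.41 to 12.38 is about 0.2%, and "about 12-fold" describes both.

Set a seed, run it once more, and keep that as the version of record, with the seed, shuffle count and software version in the methods or deposited script. If no shuffle reached the observed overlap, the empirical p-value is 1/10,001, or about 0.0001, so reporting p < 0.001 is fine too. The manuscript sentence can stay as it is.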